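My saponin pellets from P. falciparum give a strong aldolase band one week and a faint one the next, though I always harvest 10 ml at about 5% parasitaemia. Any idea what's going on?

My best bet is parasite stage. A trophozoite contains far more aldolase than a ring, so two cultures at 5% can give very different bands. With a cycle of about 48 hours, harvests a week apart also land roughly half a cycle out of step. Synchronise with 5% sorbitol, harvest at about 28 to 34 hours after invasion, and confirm by smear. Keep the haematocrit fixed too, since 10 ml at 4% holds twice as many parasites as 10 ml at 2%.

Next I'd suspect the saponin step, because long, warm or strong treatment lets aldolase leak out of the parasites. Use frozen aliquots from one lot, and lyse in about ten red cell volumes of 0.05% saponin in PBS for five to ten minutes on ice. If any cultures receive a PfATP4 inhibitor such as cipargamin, they will lose aldolase even with gentle lysis.

The other possibility is loss after lysis, as the pellet is easy to aspirate and rich in proteases. Spin at about 4,000 g for five minutes at 4 °C, wash in cold PBS with protease inhibitors, and remove the liquid by pipette. Then freeze the pellet or heat it in sample buffer straight away.

To tell these apart, look at any smears you kept and reprobe your old blots for EXP2 or BiP, which stay in the pellet when cytosol escapes. If that band holds steady while aldolase drops, you have leakage. If both drop, you have less parasite material, with rings on the smear pointing to stage and trophozoites pointing to cell number or pellet loss. Extra lower bands suggest degradation.

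Next time, load equal parasite numbers, around five million per lane, and check the transfer with Ponceau. Include an aliquot of one good lysate on every gel. If that fades too, the trouble is in the transfer or antibody.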